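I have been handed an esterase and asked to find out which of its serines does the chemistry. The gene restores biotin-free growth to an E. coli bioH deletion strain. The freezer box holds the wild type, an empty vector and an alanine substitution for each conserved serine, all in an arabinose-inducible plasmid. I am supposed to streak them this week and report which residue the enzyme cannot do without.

My instinct is to induce everything, but how much activity does a colony actually require? A cell gets by on a few hundred biotin molecules. If I raise expression some fiftyfold, even a protein missing its nucleophile might supply that, and I would cross off the very serine I want.

So my deciding plate gets no arabinose. I will use M9 with 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin to mop up stray biotin. A second plate gets 0.02% arabinose as well, and a third gets biotin instead of avidin to show viability.

I need good wild-type growth and none from the empty vector. If basal expression is too weak, I will add the least arabinose that works. Any mutant failing there is a candidate, even if full induction rescues it. If they all grow uninduced, I will try glucose and recheck the wild type.

Poor folding could look identical, so I will finish by assaying purified candidates beside the wild type from 3 to 100 nM.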